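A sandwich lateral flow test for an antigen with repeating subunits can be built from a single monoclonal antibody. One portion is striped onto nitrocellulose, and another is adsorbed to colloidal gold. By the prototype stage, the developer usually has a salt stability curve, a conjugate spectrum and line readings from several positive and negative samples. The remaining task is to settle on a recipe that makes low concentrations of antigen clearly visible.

Generous dosing does not guarantee a darker line. The detector binds antigen throughout migration and may occupy the epitopes that the capture line needs. Heavier coating and additional conjugate can each reduce signal, even when the gold is washed and the target is a multivalent virus.

The two quantities should therefore be varied together. Prepare blocked, washed conjugates at 0.5, 1, 1.5 and 2 times the lowest loading that prevents salt-induced aggregation, and inspect their spectra. Apply each in a constant volume at optical densities (OD) of 0.5, 1, 2, 4, 6 and 8. Run blanks and positives in duplicate, including a weak positive in real matrix. Select the stable combination with the strongest line and clean blanks, extending the range if it falls on a boundary.

Some assays perform best near OD 0.5, whereas others improve until background stops them at OD 4–6. Findings vary among laboratories, and epitope masking is an inference from limited evidence. Establish the direction for each new target, and confirm any sensitivity gain with replicated serial dilutions.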